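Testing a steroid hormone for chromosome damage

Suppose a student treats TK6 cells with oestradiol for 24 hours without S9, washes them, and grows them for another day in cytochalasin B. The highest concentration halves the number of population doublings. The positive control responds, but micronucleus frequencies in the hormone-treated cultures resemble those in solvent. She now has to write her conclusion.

She cannot yet call oestradiol negative. Its micronuclei can require two days of contact, even at cytotoxic concentrations, and time in hormone-free medium does not supply that contact. She should repeat the experiment with exposures of 4, 23 and, crucially, 48 hours, each with its own controls. After each, she should wash the cells and allow about 23 hours in cytochalasin B before harvesting. Only if all three are valid and negative does her negative stand. The evidence for 48 hours is narrow, and comparing her arms will test it.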